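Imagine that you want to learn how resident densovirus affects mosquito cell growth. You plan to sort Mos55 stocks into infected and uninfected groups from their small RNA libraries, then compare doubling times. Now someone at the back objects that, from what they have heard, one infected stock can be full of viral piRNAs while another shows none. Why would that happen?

Test every stock by RT-PCR before you assign any groups. The objection is correct, and if you ignore it, your growth comparison could have infected cells on both sides.

As for why, we have candidate explanations. Viral sequence integrated into the host genome may supply the piRNAs in some stocks. Or the silent stock may have little virus, weakly transcribed virus, or a variant your strict alignment throws away. None of these is settled, and you need the same test whichever is true.

So amplify two viral regions and a host gene from random-primed cDNA. Run a known positive, a water blank and a reaction without reverse transcriptase. Because densoviral DNA can follow RNA through extraction, compare untreated, DNase-treated and RNase-treated aliquots. A band that outlasts DNase and depends on reverse transcription means transcripts, while one that outlasts RNase means DNA.

When both regions confirm the virus, put that stock in the infected group, however empty its library. Admit a stock to your comparison group only on a negative test whose controls worked.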